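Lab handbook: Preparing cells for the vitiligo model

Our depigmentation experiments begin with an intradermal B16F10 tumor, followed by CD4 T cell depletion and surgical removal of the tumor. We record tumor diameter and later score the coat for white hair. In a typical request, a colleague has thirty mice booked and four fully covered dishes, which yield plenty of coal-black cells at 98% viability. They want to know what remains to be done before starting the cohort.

Coal-black cells from full dishes indicate overgrowth. Such cells tend to give smaller or missing tumors and weaker vitiligo induction, so this cohort should wait.

1. Discard the culture and thaw another vial. Viability cannot clear it, because cells that have lost vigor still exclude trypan blue.
2. Grow the replacement in DMEM with 10% serum, splitting first at 50–60% confluence. Keep all three to five passages under 80%, since earlier crowding may carry over.
3. Look at each pellet, and continue only with gray or white ones, which form tumors more reliably.
4. Inject 2 × 10^5 live cells intradermally, at 95% viability or better. Hold them on ice for under an hour to limit deterioration.
5. Confirm on day 4 that over 90% of mice have tumors larger than 2 mm, so that a weak batch is caught long before coat scoring.

The color rule rests on one laboratory's experience. If you change medium or subline, compare against a sparse culture and check that color tracks tumor size.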